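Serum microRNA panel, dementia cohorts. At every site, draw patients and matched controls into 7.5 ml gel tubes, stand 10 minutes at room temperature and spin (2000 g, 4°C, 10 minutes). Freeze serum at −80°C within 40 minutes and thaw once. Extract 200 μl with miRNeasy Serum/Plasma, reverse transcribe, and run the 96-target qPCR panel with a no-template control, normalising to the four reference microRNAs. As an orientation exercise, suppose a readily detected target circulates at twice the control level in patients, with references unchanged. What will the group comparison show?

Twice as much target in the same serum volume should give twice as much cDNA, which crosses the qPCR threshold about one cycle earlier. Differences in overall extraction yield move the target and references together and largely drop out on normalisation. The question is whether the handling would disturb that proportionality.

The step I'd look at is the ten-minute stand, which is shorter than the roughly 30 minutes usually allowed for gel serum tubes. Clotting may be incomplete, leaving some fibrin and altering how much microRNA platelets release. However, patients and controls get the same treatment at every site, so a proportional change in recovery cancels. To shrink a twofold difference to 1.5-fold, handling would have to add as much of this target as the controls already carry. That is conceivable for a strongly platelet-derived microRNA, but nothing here points to one, and prompt separation limits contact with blood cells. The short stand matters more for comparing absolute levels with serum prepared in other ways.

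Haemolysis could also add red-cell microRNAs to the target or references. To erase the effect, it would need to shift one group by a full cycle relative to the other, or swamp the target in both. Identical collection, freezing within 40 minutes and your premise of unchanged references make that unlikely.

You should see the target about one Cq lower in patients, with the four references level between groups and the no-template control negative. That gives a patient-minus-control ΔΔCq of about −1 and a relative level of about twofold, assuming near-complete amplification efficiency. Individual values will probably overlap, but the group comparison should recover the increase.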